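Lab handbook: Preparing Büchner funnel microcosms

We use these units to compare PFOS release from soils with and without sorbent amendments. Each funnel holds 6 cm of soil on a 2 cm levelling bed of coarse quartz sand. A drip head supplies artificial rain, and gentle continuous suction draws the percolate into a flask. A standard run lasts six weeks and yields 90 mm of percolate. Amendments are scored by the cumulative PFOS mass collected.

1. Calculate the percolate needed to carry PFOS across the bed, because suction empties pores and creates air-water interfaces that retain it. Use D = L(θ + KA). With thickness L = 2 cm, water content θ = 0.07, interfacial partition coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹, D is about 130 mm. That exceeds the whole run, so even untreated soil could look stabilised.
2. Replace the sand with fine stainless mesh. D should stay below about a tenth of the percolate, or 9 mm, which allows barely a millimetre of drained sand.
3. Pack the soil moist without flooding it, since saturated packing can produce a misleading early pulse.
4. Drip PFOS and bromide through a soil-free unit at working flow and suction, and compare their arrival. The estimate could be wrong severalfold and the mesh arrangement is unproven. Pouring solution through quickly can hide retention.
5. After each run, extract any underlayer together with its pore water. PFOS found there has left the soil and belongs in the mass balance.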